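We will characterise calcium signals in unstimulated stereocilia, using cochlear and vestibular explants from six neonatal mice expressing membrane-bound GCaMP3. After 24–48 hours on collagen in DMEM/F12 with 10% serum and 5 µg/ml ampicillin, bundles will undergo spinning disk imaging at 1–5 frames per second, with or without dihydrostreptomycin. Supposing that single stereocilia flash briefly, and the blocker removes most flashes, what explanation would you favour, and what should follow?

I start with what calcium imaging usually relies on: enough calcium entering a cell to raise its concentration for long enough to see. A stereocilium is far smaller than the cell bodies normally imaged, but that helps. Its volume is a fraction of a femtolitre, so a burst of openings from one or two channels could light up membrane-bound GCaMP3. Transduction channels pass calcium and open at rest, so no stimulus is needed. The indicator and frame rate will merge or miss fast openings, which limits kinetic interpretation without creating flashes.

My main question is whether dissection and culture could produce the events. Broken tip links would tend to silence transduction, while torn membranes should give sustained, widespread calcium loading that is largely insensitive to the blocker. For injury to explain the result, it would have to produce brief, reversible, drug-sensitive events in individual stereocilia, which seems unlikely in orderly bundles. Neonatal explants normally retain transduction over this period, and ampicillin avoids the channel block caused by aminoglycoside antibiotics. Culture could well alter the frequency, however, particularly because the medium contains much more calcium than mature cochlear endolymph.

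I also wonder about specificity, since dihydrostreptomycin can inhibit other channels, including ATP-gated ones. But released ATP should tend to activate whole bundles or neighbouring cells, so it fits isolated flashes less well.

I would therefore favour spontaneous openings of mechanotransduction channels, admitting calcium into individual stereocilia. Next I would check recovery after washout and see whether flashes begin at the tips of the shorter rows, where these channels sit. Breaking tip links with BAPTA, then restoring calcium before imaging, would test tip-link dependence, and TMC1/TMC2-deficient tissue would test channel identity. Acute explants with endolymph-like apical calcium would then help establish how frequent the events might be in the animal.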